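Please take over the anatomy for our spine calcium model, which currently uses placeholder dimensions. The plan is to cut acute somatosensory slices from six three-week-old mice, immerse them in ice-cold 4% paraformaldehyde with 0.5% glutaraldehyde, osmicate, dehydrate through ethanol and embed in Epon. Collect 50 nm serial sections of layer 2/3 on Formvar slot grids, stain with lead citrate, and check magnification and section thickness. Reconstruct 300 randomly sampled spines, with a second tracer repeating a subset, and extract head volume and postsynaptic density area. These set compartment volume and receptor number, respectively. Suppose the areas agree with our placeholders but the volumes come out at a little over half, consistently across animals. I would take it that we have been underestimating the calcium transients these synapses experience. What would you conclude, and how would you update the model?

The same calcium influx into a little over half the volume would give a transient roughly 1.8 times larger, other things being equal. Before accepting that, I need to know whether the reconstructed heads had those volumes in life.

Tracing and calibration errors seem unlikely explanations, given the second tracer and the checks on magnification and thickness. Dehydration can shrink tissue, but uniform shrinkage to 55 percent of the volume would reduce areas to roughly two thirds. Your areas agree with the placeholders, which argues against that simple explanation, although a dense protein scaffold may shrink less than the watery head around it.

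Following a spine through the earlier steps worries me more. It is cut off from its blood supply, exposed to glutamate released during slicing, and then plunged into ice-cold fixative, with no recovery period stated. Cold crosses a slice in roughly a second, while aldehydes need much longer to penetrate and crosslink. During that interval the spine is alive but chilled. Its pumps slow, its actin support is disturbed, and water redistributes, so the head can shrink or retract while the dendrite swells. The postsynaptic density is sturdier and can keep its area. Small heads with normal densities could therefore come from the preparation, and all six mice would agree because they share it. Results differ between laboratories, though, on whether such preparation shrinks heads while sparing densities. The placeholders could also be wrong, but these data cannot tell me which explanation holds.

I would not yet conclude that you have underestimated the transients. I am fairly confident that the volumes are at risk of bias, though unsure whether it explains the whole gap. I would provisionally adopt the measured areas, retain the current volumes, and add one check: reconstruct the same region from age-matched slices recovered in warm, oxygenated solution, then high-pressure frozen and freeze-substituted. If well-preserved heads remain equally small for their density area, I would reduce the model volumes. Otherwise, I would use the frozen tissue's dimensions.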